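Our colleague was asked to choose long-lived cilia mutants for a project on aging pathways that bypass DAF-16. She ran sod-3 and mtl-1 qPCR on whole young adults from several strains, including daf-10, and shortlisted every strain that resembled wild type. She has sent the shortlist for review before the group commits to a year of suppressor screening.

Measure DAF-16-repressed genes in the same cDNA before assigning any strain to this project. Young daf-10 adults leave sod-3 and mtl-1 uninduced even though their longevity largely requires daf-16, so the present rule could commit the group to the very pathway it hopes to avoid.

Add dod-24, dod-17, C32H11.4 and T19D12.4. With several reference genes and at least three biological replicates, average their −ΔΔCt separately from the induced reporters. A shared fall of roughly two- to fivefold keeps DAF-16 in contention.

Retain these genes even though bacteria and DAF-12 can affect them. On identical food, compare each mutant in daf-16 null and daf-12 null backgrounds with the matching single null. Attribute a change to DAF-16 only if it weakens without daf-16 and the two-way ANOVA interaction on ΔCt is significant.

Markers transfer poorly between cilia mutants, so follow a flat panel with genome-wide profiling. Finally, admit a strain to the screen only if it still extends lifespan in a daf-16 null background.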